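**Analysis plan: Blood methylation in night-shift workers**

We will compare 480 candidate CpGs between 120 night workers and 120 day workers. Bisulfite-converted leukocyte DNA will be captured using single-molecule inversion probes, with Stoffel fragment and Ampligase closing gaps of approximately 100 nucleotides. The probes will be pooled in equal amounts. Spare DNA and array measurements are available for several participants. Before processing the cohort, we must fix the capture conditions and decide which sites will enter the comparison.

A hasty analysis would mistake a concentrated library for successful capture, although empty circles also amplify. Setting dNTPs from the polymerase's Km could compound the error, because more nucleotide can produce fewer insert-containing reads. We will therefore start at 5–50 nM with a long, cool fill. The mechanism is untested and findings differ among laboratories, so our own pilot will decide.

1. **Design.** We will favor arms of about 28 nucleotides with low GC content and few CpGs, replacing CpG-dense targets where possible.
2. **Supply.** Maximum demand is genome copies × targets × gap length, or about 2.4 fmol for 100 ng. Even 5 nM in 25 µL provides about fifty times that.
3. **Hybridization.** We will denature 100 ng of DNA with 25 pM of each probe, then hold for one hour at 54 °C and one at 50 °C.
4. **Fill.** Preheated mix will bring reactions to 25 µL containing dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Our default is 50 nM dNTPs for 16 hours at 50 °C.
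5. **Pilot.** We will sequence the full panel at 5, 50 and 500 nM, each at 50 and 53 °C, since the best concentration can shift with temperature.
6. **Classification.** Reads will be scored as insert-containing, empty (under five bases between arms) or unrelated to probes. We will also flag arms from different probes.
7. **Selection.** Among conditions with high insert fractions, we will choose the one bringing the most targets to 20 reads at comparable sequencing depth.
8. **Validation.** We will collapse reads by molecular identifier and compare methylation with the arrays.
9. **Scope.** Only adequately covered sites will enter the group comparison. Planning will assume about 240 usable sites, and essential sites that fail will move to multiplex amplicon sequencing.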